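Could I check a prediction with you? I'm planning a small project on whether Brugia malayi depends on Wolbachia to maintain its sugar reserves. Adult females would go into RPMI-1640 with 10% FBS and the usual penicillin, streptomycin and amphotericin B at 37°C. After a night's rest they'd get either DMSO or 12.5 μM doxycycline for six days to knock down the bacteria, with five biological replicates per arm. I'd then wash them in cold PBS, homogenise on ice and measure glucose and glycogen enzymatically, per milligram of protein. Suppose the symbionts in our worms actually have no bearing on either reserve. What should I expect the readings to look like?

If Wolbachia has no bearing on either reserve, a difference between arms would have to come from something else doxycycline does. The main candidate is inhibition of the worm's mitochondrial translation. At 12.5 μM, roughly 6 μg/ml, partial inhibition is plausible, and in a strongly aerobic animal this could accelerate glycolysis and drain glycogen.

Adult Brugia, however, already obtains much of its ATP by fermenting glucose to lactate. Existing respiratory proteins would also persist for some time after their synthesis slowed, and RPMI supplies about 11 mM glucose to cover extra demand. To shift the reserves substantially, the drug would have to remove a major energy source or impair glucose uptake. A small effect is possible, but a large one is unlikely at this dose over six days in regularly refreshed medium, particularly if motility stays normal.

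The background antibiotics might also seem to erase the contrast by depleting Wolbachia in the controls. Penicillin and streptomycin have little activity against these intracellular bacteria, and amphotericin B is an antifungal, so the controls should retain their symbionts. Any drift in reserves caused by culture itself will be shared by both arms.

The expected result is therefore similar glucose and similar glycogen per milligram of protein in the two arms, with treated-to-control ratios near one and overlapping replicates, even as Wolbachia declines under doxycycline. Both arms may differ from freshly recovered worms, but there should be no substantial, consistent separation between them.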